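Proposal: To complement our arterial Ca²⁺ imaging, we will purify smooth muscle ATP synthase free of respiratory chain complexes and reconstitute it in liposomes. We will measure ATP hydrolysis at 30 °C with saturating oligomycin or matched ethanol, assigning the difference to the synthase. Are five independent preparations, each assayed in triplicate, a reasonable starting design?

Review: Solvent effects are the obvious worry, but the ethanol is matched. More interesting is the reliance on subtraction with one blocker, which misleads when the drug disturbs a second process feeding the readout. In arteries, oligomycin can back up the respiratory chain, generating reactive oxygen species (ROS) that suppress Ca²⁺ oscillations and mimic the uncoupler CCCP. Reports vary, so there you would measure ROS and test both drugs with a mitochondrial antioxidant before blaming ATP.

That route requires a respiratory chain, however, and your liposomes have none. The subtraction stands, and no additional groups need replicating. Proceed with five preparations, running drug and vehicle side by side. Average each set of triplicates, subtract within each preparation, and report the mean and confidence interval with n = 5.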